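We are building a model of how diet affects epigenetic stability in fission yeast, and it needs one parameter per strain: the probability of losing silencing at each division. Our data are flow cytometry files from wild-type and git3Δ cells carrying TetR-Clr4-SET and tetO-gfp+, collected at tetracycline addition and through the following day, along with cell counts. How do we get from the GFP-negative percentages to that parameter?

Compare the time-zero distributions first, and fit git3Δ only if it matches silenced wild type. With loss probability p and n doublings, off(n) ≈ off(0) × (1 − p)^n. Dividing by off(0) removes the starting number, but p still depends on the starting chromatin. Although git3Δ lowers Epe1 and increases boundary spreading, it weakens this reporter's silencing before release, as does low glucose. Its fitted p would therefore mix poor initial silencing with inheritance. Evidence is limited, so measure the shift yourself. If it is present, report defective initial silencing and leave that parameter unresolved.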